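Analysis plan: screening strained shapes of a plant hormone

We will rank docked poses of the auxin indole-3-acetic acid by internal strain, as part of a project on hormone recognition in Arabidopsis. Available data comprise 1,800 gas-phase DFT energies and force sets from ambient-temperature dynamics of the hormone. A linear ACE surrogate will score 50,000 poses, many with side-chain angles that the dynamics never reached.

The surrogate will use free atoms as its energy baseline. A baseline taken from the training average would erase the molecule's binding well and alter predictions at unfamiliar angles. Highly strained poses could then rank as the most relaxed, despite marginally better test statistics.

Each element will be computed alone, in its ground spin state, under the dataset's DFT protocol. These values, E0, will become the nonadjustable one-body terms. Forces will be fitted simultaneously with E_total − ΣE0, summed over atoms, and no mean removal or fitted constant will be permitted.

Close contacts will be handled by a low-degree pair basis, with an inner cutoff on the many-body terms. Smoothing strength will be chosen from validation errors and wide DFT dihedral and bond scans, with priority given to curves free of artificial dips.

Because this baseline has little direct testing, acceptance will require DFT checks of independent scans, model-generated dynamics frames and the best-ranked poses. Poorly predicted regions will be added to the training data before the final ranking.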